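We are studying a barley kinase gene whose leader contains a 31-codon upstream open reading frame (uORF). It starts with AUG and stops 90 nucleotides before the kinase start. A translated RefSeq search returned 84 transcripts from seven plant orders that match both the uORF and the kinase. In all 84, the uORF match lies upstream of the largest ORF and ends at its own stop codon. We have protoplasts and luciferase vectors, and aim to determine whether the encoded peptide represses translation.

The decisive step will be a reporter comparison between the native leader and a version encoding a different peptide. We will frameshift the conserved region and restore the frame before the stop codon, preserving the start and stop and checking that no premature stop is introduced.

Candidate selection needs extra care when some homologous transcripts join the uORF to the main ORF. The sequence might then be a protein's N-terminus, yet real regulators can also be fused in about a quarter of transcripts, so the fused fraction has to be calibrated against known regulators. Here all 84 transcripts keep the two apart. There is no fusion to interpret, and we will treat the sequence as an ordinary conserved uORF.

The work will proceed as follows.

1. We will align the peptides and confirm that the same region is conserved in at least three orders. This alignment will define the stretch to be frameshifted.
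2. We will take one sequence per order and calculate the median pairwise Ka/Ks. A value below 0.5 will count as support for constraint on the peptide.
3. We will make the routine check of protein databases and annotated splice variants, and select the barley leader to clone.
4. We will place each leader ahead of firefly luciferase under the same promoter and transfect independent protoplast preparations, including a Renilla control in every sample.
5. We will divide firefly activity by Renilla activity, then divide that value by firefly mRNA normalized to Renilla mRNA. This separates changes in translation from changes in transcript abundance.
6. We will report the mutant-to-native ratio with a confidence interval across preparations.

Higher translation from the mutant will support sequence-dependent repression. If the leaders behave alike, we will report the result as inconclusive, because the peptide may need a metabolite or condition that our protoplasts lack.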